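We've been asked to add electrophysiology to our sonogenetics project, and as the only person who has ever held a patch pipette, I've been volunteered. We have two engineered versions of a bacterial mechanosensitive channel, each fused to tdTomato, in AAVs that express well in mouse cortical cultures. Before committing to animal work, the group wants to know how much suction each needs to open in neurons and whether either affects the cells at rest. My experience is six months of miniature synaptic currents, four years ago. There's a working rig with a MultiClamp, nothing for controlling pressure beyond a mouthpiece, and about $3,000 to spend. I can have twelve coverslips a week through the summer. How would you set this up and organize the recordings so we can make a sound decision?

I'd measure thresholds in patches and resting effects in separate whole-cell recordings. For a few hundred dollars, connect a screw-driven syringe, three-way stopcock and ±300 mmHg pressure transducer to the holder, feed the signal to your digitizer, and calibrate against a manometer. Borrow a pressure clamp if you need kinetics.

Spend two weeks practising, then split each week's coverslips equally between both variants and a tdTomato-only control. Match AAV doses, record blind at 14 to 21 days in vitro, and aim for 12 to 15 cells per group per assay across at least three cultures.

For thresholds, use matched 6 to 10 MΩ pipettes and ramp to about -150 mmHg over several seconds. Start with about ten ramps per cell-attached patch. Early ramps often give small, ragged bursts at similar pressures across variants, probably because the cytoskeleton resists stretch. Rank the variants on the larger, cleaner full responses that often follow, then excise and check that thresholds agree. Report early thresholds separately, as they may better reflect undisturbed neurons. Count patches that never give full responses, too. If neurons prove difficult, rank the variants in N2a cells first.

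For resting effects, use a potassium gluconate internal and measure resting potential, input resistance, firing and your familiar minis. Count surviving neurons as well, since patching selects healthy ones.

Agree on limits beforehand, such as 5 mV of depolarization or a 25% fall in input resistance, and choose the most sensitive variant that passes. Confirm that it responds to ultrasound in culture before starting animals, as suction sensitivity doesn't guarantee that.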